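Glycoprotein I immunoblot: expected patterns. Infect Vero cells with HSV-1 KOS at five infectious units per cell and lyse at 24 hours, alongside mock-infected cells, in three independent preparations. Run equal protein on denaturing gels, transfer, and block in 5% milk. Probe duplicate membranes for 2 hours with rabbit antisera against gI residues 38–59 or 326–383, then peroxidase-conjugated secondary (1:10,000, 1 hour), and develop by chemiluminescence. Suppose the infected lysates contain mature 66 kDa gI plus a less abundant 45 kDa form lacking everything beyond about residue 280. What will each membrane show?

Immunoblotting assumes that the epitopes survive denaturation and that antibodies attach to the membrane only through their antigen-binding sites. Antisera against defined stretches of sequence suit the first assumption. The second deserves a look here, because HSV-1 gE and gI form an Fc receptor that binds rabbit IgG.

Efficient Fc binding, however, depends on folded gE and its association with gI. Denaturing electrophoresis separates and unfolds the partners, and gI alone has no appreciable Fc-binding activity. Substantial refolding of gE on the membrane would be needed to give a competing band, so at most faint background is likely. Preimmune rabbit serum would reveal it.

Cross-reaction with another protein is also possible with polyclonal sera. A host protein would usually appear in the mock lanes, whereas a viral or infection-induced protein would not. To confuse this pattern, though, the protein would have to migrate near 45 kDa and react strongly with the C-terminal serum. Nothing given suggests that coincidence, and recognition of one unrelated protein by both sera is less likely still.

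The pattern therefore follows from the sequence each form retains. Residues 38–59 lie beyond the signal peptide and are present in both forms. Residues 326–383 lie in the cytoplasmic tail and are entirely absent from a protein ending near residue 280. Such a protein loses its membrane anchor and might be partly secreted, but it is stated to be present in these lysates.

The membrane probed for residues 38–59 should show a strong, possibly broad band at 66 kDa and a weaker band at 45 kDa in the infected lanes. The membrane probed for residues 326–383 should show the 66 kDa band and no 45 kDa band. Mock lanes should show neither, and all three preparations should give the same pattern.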